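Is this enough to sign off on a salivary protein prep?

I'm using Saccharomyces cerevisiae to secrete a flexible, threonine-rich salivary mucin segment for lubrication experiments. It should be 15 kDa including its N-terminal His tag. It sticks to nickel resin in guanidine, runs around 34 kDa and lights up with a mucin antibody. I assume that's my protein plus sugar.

It could equally be part of your protein plus sugar. Yeast proteases cut floppy chains, and O-mannosylation can slow the pieces enough to more than hide the loss. Sticking to nickel doesn't settle it either, since fragments without tags can come along even in guanidine. Native histidine clusters are the likely, though unconfirmed, reason, so see whether you have any.

Run an anti-His blot beside your mucin blot and send the band for Edman sequencing. Check the other end with a C-terminal tag. Sign off only when both ends are accounted for.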